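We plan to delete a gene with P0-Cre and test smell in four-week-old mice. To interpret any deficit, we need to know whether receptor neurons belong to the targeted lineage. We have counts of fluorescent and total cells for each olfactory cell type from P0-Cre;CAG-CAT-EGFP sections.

Labelling requires Cre exposure, then recombination, then detectable expression. Thus the labelled fraction equals f × r × e, the successive conditional probabilities. Zero implicates f only when r and e are high.

Swapping drivers leaves e unchanged: CAG-CAT-EGFP can miss neurons amid labelled neighbours under Wnt1-Cre too, whereas P0-Cre;ROSA26-lacZ reveals some. Therefore, add that reporter before assuming neurons are spared. Measure e in four-week neurons using germline Cre, and r × e using ubiquitous Cre acting at your driver's stage. Published findings conflict, so measure both locally.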